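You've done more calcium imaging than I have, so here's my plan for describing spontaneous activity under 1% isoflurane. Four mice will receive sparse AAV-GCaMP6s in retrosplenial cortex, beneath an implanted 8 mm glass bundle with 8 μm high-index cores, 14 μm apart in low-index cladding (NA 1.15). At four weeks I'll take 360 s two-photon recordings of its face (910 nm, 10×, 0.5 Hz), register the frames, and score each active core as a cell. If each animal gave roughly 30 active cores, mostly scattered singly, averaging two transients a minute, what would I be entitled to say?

You could say that, under 1% isoflurane, each of four mice showed about 30 putative retrosplenial neurons with spontaneous activity, averaging two detected calcium transients a minute. My first question is whether one neuron could light several cores and inflate the count. A soma is roughly 10–15 μm across, about one core spacing, so that would mainly produce adjacent cores with matching traces. Yours are mostly isolated and the labelling is sparse, so the approximation is reasonable. Just merge any synchronous neighbours. GCaMP6s decays slowly enough for two-second frames to catch sizeable events, and six minutes gives about twelve per cell. I'd report those as transient rates, summarised by mouse.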